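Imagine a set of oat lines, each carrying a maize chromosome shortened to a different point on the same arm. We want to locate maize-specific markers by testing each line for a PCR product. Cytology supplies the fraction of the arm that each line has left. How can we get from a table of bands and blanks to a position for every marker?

A simple terminal deletion at b leaves a marker at x amplifiable only when x < b. It follows that a shorter arm must lack every marker that a longer arm lacks.

PCR, however, reports presence without confirming b. Wheat line 1AL6 (nominally 0.56) breaks this prediction by retaining markers lost from 1AL3 (0.61). Whether oat–maize lines do likewise is unsettled, so first test for nesting with about 10 linkage-mapped markers. Using only the lines that nest correctly, place each marker between the largest b giving no band and the smallest b giving one.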